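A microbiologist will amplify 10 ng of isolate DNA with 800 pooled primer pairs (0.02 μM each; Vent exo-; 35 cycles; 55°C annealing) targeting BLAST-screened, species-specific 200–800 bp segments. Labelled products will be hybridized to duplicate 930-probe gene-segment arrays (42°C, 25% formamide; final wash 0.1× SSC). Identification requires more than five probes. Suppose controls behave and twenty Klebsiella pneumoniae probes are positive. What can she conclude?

The obvious reading is that the isolate is Klebsiella pneumoniae. Twenty positive probes is more than three times the minimum of six, and the controls indicate that amplification, labelling and hybridization worked properly.

What could undo this is spurious signal from such a complex reaction. With 1,600 primers, 35 cycles and a polymerase that lacks proofreading, some primer dimers, misprimed products and copying errors are to be expected. To cause a false identification, however, those products would have to bind stably to many different probes, all assigned to the same wrong species.

That is very unlikely, because the assay selects for sequence twice. A segment is amplified efficiently only if two primers bind in the right orientation and close together, and the low concentration of each primer limits side reactions. The product must then match a probe well enough to survive the low-salt 0.1× SSC wash. A misprimed product carries primer sequence at its ends but unrelated sequence between them, so it lacks the long match that holds a true product on the array. Primer dimers likewise offer only short matches, and they would also appear in a no-template control. Occasional polymerase errors barely affect hybridization over 200–800 bases and cannot turn one species' gene into another's.

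An individual segment might be shared with another organism despite the BLAST screen, which is why identification rests on several probes. Here, fifteen of the twenty would have to be discounted before the result fell below the threshold. Uneven amplification in the pool mainly causes true targets to drop out, which works against a positive call.

The straightforward reading holds, and she can report the isolate as K. pneumoniae by the assay's criterion.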